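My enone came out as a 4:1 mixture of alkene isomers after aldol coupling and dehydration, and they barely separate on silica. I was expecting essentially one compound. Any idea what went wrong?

My best bet is an E/Z mixture formed during or after dehydration, which you can often improve without separating it. The likely causes, in order, are these:

- The elimination gave a kinetic mixture, since syn and anti aldols can eliminate differently. Try making the acetate and eliminating with DBU at room temperature, which usually favours E but may not bring every aldol isomer to it. If you enolized a complex ethyl ketone with LiTMP, check whether it warmed above −30 °C, which can leave Z in the final enone, probably by changing the aldol mixture. If so, repeat with the enolate no warmer than −50 °C.
- Light or acid isomerized the product, especially if it is further conjugated. Use foil, concentrate fractions promptly, and pass your CDCl3 through basic alumina.
- The minor compound is really an epimer, if there is a stereocentre beside the carbonyl. Use less base, a lower temperature and a shorter time.

Compare the crude and purified NMR spectra first, because a changed ratio points to handling. Then check the geometry. Vinyl couplings near 16 and 12 Hz indicate E and Z respectively, while a trisubstituted alkene needs an NOE. Matching geometry suggests epimers.

To rescue an E/Z mixture, treat a few milligrams with about 5 mol% iodine in dichloromethane, follow the ratio, and wash with thiosulfate. If it stays at 4:1, you may already be at equilibrium. In that case, try toluene-based eluents or silver nitrate silica, or separate after the next step. For a fresh batch, a Horner-Wadsworth-Emmons coupling is the usual fallback.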